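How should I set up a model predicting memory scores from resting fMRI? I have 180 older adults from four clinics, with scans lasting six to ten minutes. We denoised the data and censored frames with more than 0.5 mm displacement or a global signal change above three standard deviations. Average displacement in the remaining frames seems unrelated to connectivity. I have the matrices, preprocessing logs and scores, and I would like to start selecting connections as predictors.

Before selecting anything, find out whether connectivity depends on how much data each person lost. Your average leaves out the worst movements and says nothing about frames censored for signal jumps. A heavily censored person can have ordinary mean motion but noisy or biased connectivity. If people with poorer memory also lose more frames, your model could learn data quality, and cross-validation would not necessarily expose that.

1. From the logs, tabulate mean displacement over retained frames, number of censored frames and proportion retained. The last two are what your check is missing.
2. Within each clinic, correlate each measure with every connection across participants. Pooling can confound these correlations with clinic differences.
3. Repeatedly permute each measure within clinic and recalculate to obtain its null distribution. Measure the area shared by the observed and null densities. Aim for over 95% on all three measures.
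4. If any fails, reconsider denoising and inspect individuals. Each person's connectivity distribution should peak near zero with a slightly positive mean. Exclude corrupted images, unfixable normalisation failures and extreme outliers. Using your sample's quartiles and interquartile range, extreme means motion above Q3 + 3 × IQR or retention below Q1 − 3 × IQR. Judge loss by proportion, since counts penalise your longer scans.
5. Rerun all three checks. If one still fails, consider dropping the lowest-retention participants one at a time, stopping when all pass. If that takes many people, change the denoising instead.
6. Fix these decisions before modelling memory, and report every overlap before and after exclusions.

Then select predictors inside your training folds. The 95% cutoff is a convention with limited evidence behind it, and passing neither clears every connection nor establishes that behavioural associations are unbiased. Check for yourself whether memory scores and your eventual predictions track proportion retained.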